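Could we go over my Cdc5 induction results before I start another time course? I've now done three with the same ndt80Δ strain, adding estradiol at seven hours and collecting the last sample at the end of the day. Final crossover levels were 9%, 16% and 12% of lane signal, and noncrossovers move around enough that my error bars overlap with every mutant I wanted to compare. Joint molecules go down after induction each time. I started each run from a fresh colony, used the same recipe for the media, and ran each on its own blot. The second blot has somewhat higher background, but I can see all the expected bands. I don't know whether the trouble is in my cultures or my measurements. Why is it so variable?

My best bet is the cultures, particularly how many cells have reached pachytene by seven hours. However, each culture had its own blot, so first rerun your leftover seven-hour and final DNA from all three on one gel, in duplicate.

- If the spread persists and follows the seven-hour joint molecule level, blame meiotic entry or timing. Standardize presporulation density and duration, use flasks ten times the culture volume, and only analyze runs in which about 80% of cells have replicated by four to five hours.
- If starting levels match but low-crossover runs retain more joint molecules, suspect induction or harvest time. Replace "end of the day" with a fixed time, such as 11 hours, use 1 µM estradiol from one aliquoted stock, and check Cdc5 by western.
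- If the values converge or duplicates disagree, it's the measurement. Background could have inflated that 16%, so use unsaturated exposures and the same local background subtraction in every lane.

Noncrossovers will stay noisier because their bands are faint, and most form without Cdc5 and keep accumulating from new breaks during arrest.

Next time, split each culture into estradiol and vehicle flasks, and run wild type alongside each mutant on the same day and blot. Comparing those paired differences can reveal an effect even when the overall error bars overlap. The subtraction may undercount noncrossovers, though, since activated nucleases probably also cut their young precursors. If you need a crossover to noncrossover ratio, stop new breaks at seven hours with Rec104 anchor-away, induce once products plateau, and measure gains from then.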